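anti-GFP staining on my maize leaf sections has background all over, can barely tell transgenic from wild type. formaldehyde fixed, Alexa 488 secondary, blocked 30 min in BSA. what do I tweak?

My first bet is autofluorescence, since maize walls and formaldehyde-fixed tissue both glow in the 488 channel. Before changing much, image three wild-type sections at identical settings: one with no antibodies, one with secondary only and one with both.

If the unstained section glows, more blocking won't help. Switch to an Alexa 647 secondary if your sections are solvent-cleared of chlorophyll, or Alexa 555 or 568 if chlorophyll remains. Use fresh formaldehyde and quench with 0.1 M glycine for 20 minutes. To stay with 488, collect narrowly at 505 to 535 nm.

If background appears with the secondary alone, block for 1 to 2 hours in 3% BSA plus 5% normal serum from the secondary's host species. Use a cross-adsorbed secondary at 1:500 to 1:1000, and spin it first to remove aggregates.

If it appears only with the primary, try two, five and ten times more dilute, overnight at 4°C. Preabsorbing against fixed wild-type leaf powder also helps. In either antibody case, wash four times for 10 minutes in PBS with 0.1% Tween 20, and never let sections dry.

Should the transgenic still look like wild type once the background drops, confirm expression by western, then try a shorter fixation or citrate antigen retrieval at pH 6.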